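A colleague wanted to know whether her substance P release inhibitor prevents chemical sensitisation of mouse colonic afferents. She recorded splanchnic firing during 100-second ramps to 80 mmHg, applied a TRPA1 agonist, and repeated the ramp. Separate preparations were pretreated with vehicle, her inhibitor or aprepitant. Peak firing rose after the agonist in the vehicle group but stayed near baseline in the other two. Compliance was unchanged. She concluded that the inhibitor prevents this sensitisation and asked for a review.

First confirm that the experiment engaged substance P signalling, because everything else depends on that. Here it did. The agonist increased firing, and the NK1 antagonist prevented the increase.

A brief ramp causes trouble when distension alone is expected to release the peptide. It probably releases too little, leaving an inhibitor with nothing to suppress, and a slow ramp to 120 mmHg is then needed. In her experiment, the TRPA1 agonist supplies the stimulus for release. The ramp only has to measure the resulting sensitivity, which it does well. Her protocol and her conclusion can both stand.

She should complete the usual analysis. For each preparation, she should subtract resting firing and calculate 100 × (peak after agonist − peak before agonist) / (peak before agonist). She should then compare those changes directly between groups and report confidence intervals. Her claim is properly limited to preventing sensitisation. If she later wants to distinguish reduced release from receptor blockade, she can assay bath substance P with thiorphan and captopril, at 10 µM each, to prevent its breakdown.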